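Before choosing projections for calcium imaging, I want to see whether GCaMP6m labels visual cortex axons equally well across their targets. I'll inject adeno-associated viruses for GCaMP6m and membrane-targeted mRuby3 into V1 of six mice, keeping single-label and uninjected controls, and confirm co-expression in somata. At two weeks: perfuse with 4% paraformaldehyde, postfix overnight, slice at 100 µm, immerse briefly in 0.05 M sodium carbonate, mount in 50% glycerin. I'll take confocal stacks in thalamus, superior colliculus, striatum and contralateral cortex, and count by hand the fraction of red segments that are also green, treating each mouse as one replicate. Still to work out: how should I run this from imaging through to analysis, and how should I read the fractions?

A GCaMP molecule in a resting axon is mostly dim. During perfusion it may encounter a calcium surge, and it is then crosslinked, so its fixed brightness no longer reports resting calcium. Carbonate, at roughly pH 11, deprotonates the chromophore and brightens it, reducing dependence on that history. This suits a test of whether the protein is present.

The red reference experiences the same alkaline bath. To bias the comparison, it would have to disappear from a substantial share of axons, and more so in some targets than others. That is unlikely because mRuby3 is already essentially deprotonated at neutral pH, the exposure is brief, and every region receives it. Comparing one red-only section before and after immersion is sufficient.

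After transfer to glycerin, the section can lose alkalinity as carried-over buffer is diluted and absorbs carbon dioxide. Faint green axons could then fade while slides wait. This should be modest with prompt imaging, and can be checked by revisiting a field at the end of the session.

The plan can proceed. Standardise immersion and mounting times, seal the slides, and vary the order of regions. Acquire channels sequentially with fixed, unsaturated settings at matched depths, setting thresholds and checking bleed-through with the controls. Select segments in red with green hidden, then score green, recording its intensity too. Calculate one fraction per target per mouse and compare targets within mice. Check somatic co-expression by layer, since these targets draw on different V1 populations.

Similar, high fractions indicate comparable detectable labelling. A consistently lower fraction, given similar co-expression in the source layers, indicates poorer GCaMP labelling of that projection at two weeks, plausibly because long or thin axons contain less cytosolic protein. The fractions are a reasonable basis for choosing projections, with live signal quality then confirmed in those chosen.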